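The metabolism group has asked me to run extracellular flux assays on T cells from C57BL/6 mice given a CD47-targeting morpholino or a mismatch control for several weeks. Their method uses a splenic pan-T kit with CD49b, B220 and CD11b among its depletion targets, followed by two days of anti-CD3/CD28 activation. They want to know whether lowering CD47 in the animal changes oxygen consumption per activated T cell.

The instrument measures everything in the well, so I need to know what I'm loading. Knockdown in the animal may expand immature NK cells that lack those three targets, pass through the kit, and proliferate during activation. I'd be crediting their respiration to T cells. Evidence on how much this matters is thin, so I'll check CD3, CD4, CD8 and NK1.1 in both arms at isolation and on assay day. If CD3−CD4−CD8−NK1.1+ frequencies differ, I'll sort CD4+ and CD8+ cells from both before activation and see whether any respiratory difference persists.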